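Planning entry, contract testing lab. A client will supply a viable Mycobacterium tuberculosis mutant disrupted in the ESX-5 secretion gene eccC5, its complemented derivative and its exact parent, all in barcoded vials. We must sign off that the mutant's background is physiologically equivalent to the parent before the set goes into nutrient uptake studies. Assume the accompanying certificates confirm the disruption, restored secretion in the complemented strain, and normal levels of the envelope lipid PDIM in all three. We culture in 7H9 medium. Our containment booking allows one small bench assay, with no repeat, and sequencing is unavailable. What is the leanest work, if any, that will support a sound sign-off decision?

The certificates establish the disruption and its functional repair, but neither shows that the background matches the parent. That gap matters because ESX-5 is normally essential, or nearly so, in M. tuberculosis, probably because its substrates help nutrients cross the outer membrane. A viable eccC5 mutant may therefore have been selected for a second change that makes its envelope leakier, which would directly confound uptake studies.

Loss of PDIM is the most obvious such change, and the certificates exclude it, so repeating the lipid analysis would waste the booking. Normal PDIM does not exclude other envelope defects, however. Restored secretion does not either, since the complemented strain would inherit any suppressor and could still secrete normally. Growth curves in 7H9 would be weak evidence, because a compensated strain may grow perfectly well.

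The informative comparison is between the complemented strain and the parent. A difference in the mutant alone could reflect the intended loss of ESX-5, whereas one that persists after secretion is restored points to the background. Vancomycin is a suitable probe because the intact envelope largely excludes it. Its endpoint is also less sensitive to efflux and momentary energy state than dye accumulation, which matters with no repeat available. A fourfold shift is interpretable, while twofold is ordinary assay variation.

Run one vancomycin MIC plate in 7H9 with all three strains in duplicate, using matched inocula and drug-free controls. Sign off only if the complemented strain is within twofold of the parent, wording this as no detected background permeability difference. Withhold sign-off if it differs fourfold or more. A hidden suppressor is a substantial but unproven risk, and I am moderately confident this assay would expose one that matters.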